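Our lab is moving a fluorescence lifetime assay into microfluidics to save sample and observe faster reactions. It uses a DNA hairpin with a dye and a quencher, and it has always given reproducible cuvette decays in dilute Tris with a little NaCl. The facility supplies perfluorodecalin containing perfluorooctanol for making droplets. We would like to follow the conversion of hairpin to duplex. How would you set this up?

Change the buffer first. Use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 in each aqueous inlet. A hairpin that behaves perfectly at low salt in bulk can give a distorted decay in that oil mixture, probably because of the droplet boundary, and more salt restores it. Next, overlay droplet and cuvette decays for the hairpin alone and the finished duplex, and compare their fitted components. Keep adding salt to both formats if they differ. That check matters because 150 mM has not been established across probes.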